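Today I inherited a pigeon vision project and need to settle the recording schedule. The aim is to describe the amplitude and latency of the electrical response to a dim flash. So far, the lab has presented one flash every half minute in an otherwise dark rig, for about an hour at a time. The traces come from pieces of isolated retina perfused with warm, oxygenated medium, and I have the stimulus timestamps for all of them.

Repeating flashes and averaging is the standard approach, and its weakness in awake, habituated pigeons is that they fall asleep behind closed lids. With a whole bird, I would consider overnight water restriction and a sip at every flash. An isolated retina has neither eyelids nor attention to lose, so that weakness is absent here. I'll keep the schedule, align the traces to flash onset, subtract each baseline and average. After the routine comparison of early and late responses for tissue rundown, I can measure amplitude and latency directly.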